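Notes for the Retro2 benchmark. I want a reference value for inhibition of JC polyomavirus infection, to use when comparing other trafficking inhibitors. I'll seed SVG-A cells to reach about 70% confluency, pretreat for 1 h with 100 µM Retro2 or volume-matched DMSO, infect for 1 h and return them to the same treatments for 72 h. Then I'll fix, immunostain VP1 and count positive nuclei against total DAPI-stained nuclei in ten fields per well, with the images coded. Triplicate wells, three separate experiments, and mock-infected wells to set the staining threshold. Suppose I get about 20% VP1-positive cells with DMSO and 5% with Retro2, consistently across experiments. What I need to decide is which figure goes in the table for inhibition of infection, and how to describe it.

The readout registers nuclei containing enough VP1 to cross a staining threshold. That requires entry, trafficking, early gene expression, genome replication and late protein synthesis, so interference at any of these steps lowers it. Mock wells account for background staining.

If Retro2 had no specific antiviral effect, could 100 µM for three days produce the same drop by harming cells? Simple cell loss would not, because positives are divided by the nuclei present. Toxicity would have to remove infected cells selectively or suppress VP1 in three quarters of those that would otherwise stain. Damage on that scale would probably show as sparse fields or condensed nuclei, which the DAPI images already record. Retro2 is generally tolerated by cultured cells at such concentrations, and the solvent is matched, so toxicity is an unlikely main explanation. Nuclei per field can be reported alongside the result, as they should be for each comparator.

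Continuous treatment also means that effects after entry, including any early secondary spread, contribute to the endpoint. This limits claims about which step is blocked, but it does not undermine a benchmark for infection under a shared protocol.

The table should give 75% inhibition, calculated as 100 × (1 − 5/20), with the mean and spread taken from the three separately normalised experiments. A suitable description is: “Retro2 at 100 µM, present from 1 h before infection, reduced VP1-positive SVG-A cells at 72 h from about 20% to 5%, a 75% inhibition relative to DMSO.” The 15 percentage point difference depends on baseline infection and is the poorer comparator.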